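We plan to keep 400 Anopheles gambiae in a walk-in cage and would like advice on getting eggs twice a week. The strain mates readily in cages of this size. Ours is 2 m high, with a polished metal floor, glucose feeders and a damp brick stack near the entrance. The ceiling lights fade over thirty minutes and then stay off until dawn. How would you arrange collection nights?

Most people would ask first about mating in so large a space, but your strain already manages that. I would think about how little of the cage a collector occupies. Animals hunting for one small spot can be diverted by a broad surface that looks much the same.

For your females, polished metal probably passes for water, while an unlit dish is hard to see. Whatever the reason, eggs often land on such floors, so a productive colony could look like a poor one. Your dusk fade won't single out the dish.

Keep a dim lamp pointed at the dish for the whole night. Two to three days after each blood meal, lay filter paper over a soaked sponge in a 16 cm dish, and put it by the bricks before the fade starts. Use a cool lamp, just bright enough to make the dish stand out, and keep the beam off the metal as far as possible. Make sure its socket stays live after the ceiling lights go off, and look over the floor for eggs when you fetch the dish.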